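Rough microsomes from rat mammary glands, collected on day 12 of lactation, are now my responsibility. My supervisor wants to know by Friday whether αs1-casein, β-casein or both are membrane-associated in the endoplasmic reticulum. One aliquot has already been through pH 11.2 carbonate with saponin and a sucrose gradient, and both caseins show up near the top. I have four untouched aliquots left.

Answering "both" today would probably misclassify β-casein. Carbonate leaves a small but visible share of the contents in these preparations, and some of it floats. For now, I can only record that both remain after carbonate, possibly through incomplete extraction.

The important change is to dissociate the micelles while saponin opens the vesicles. Keeping everything at 4°C with protease inhibitors, I'll give 100 µg of microsomes 30 minutes in 250 µl of 25 mM HEPES-KOH pH 7.4, 150 mM NaCl, 20 mM EDTA, 5 mM DTT, 0.1% saponin and 0.3% Tween 20. I won't increase the Tween, since 1% strips some bound αs1-casein.

Next I'll spin at 110,000 g for an hour, wash in 10 mM HEPES pH 7.4 and spin again. I'll bring the pellet to 2 ml in 60% sucrose, overlay 2 ml of 40% and 0.5 ml of 10%, and run it at 35,000 g for 15 hours.

The top three 1 ml fractions should hold calnexin and some αs1-casein, with no detectable β-casein. The case for this buffer is qualitative, so I'll blot everything beside an unpermeabilised control. If protein disulfide isomerase lingers with the extracted membranes, I haven't emptied them.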